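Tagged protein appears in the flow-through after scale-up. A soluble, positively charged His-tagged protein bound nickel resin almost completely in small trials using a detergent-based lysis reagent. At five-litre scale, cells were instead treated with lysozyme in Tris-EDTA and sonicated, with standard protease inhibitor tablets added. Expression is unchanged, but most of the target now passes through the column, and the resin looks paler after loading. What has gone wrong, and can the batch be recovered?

EDTA has almost certainly stripped the nickel from the resin, which explains both the paler colour and the lost binding. The inhibitor tablets may have added more, as many standard ones contain it. The protein itself should be fine, so the batch is recoverable if you kept the flow-through.

Keep that cold and remove the EDTA by dialysis or diafiltration into 50 mM Tris pH 8 and 500 mM NaCl. This also removes the leached nickel. Add 10 mM imidazole and load onto fresh or recharged resin, testing 1 mL on a little resin first. For an awkwardly large volume, dilute to about 50 mM salt at pH 7 and capture on SP Sepharose, which tolerates EDTA, though lysozyme will bind too. An EDTA-resistant nickel resin is another option.

To recharge the column, first elute and save anything bound. Then strip with 50 mM EDTA, rinse with water, apply two column volumes of 100 mM nickel sulfate, rinse again and equilibrate.

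If the test still binds poorly, check that the pH is 7.5 to 8, then treat with a salt-tolerant nuclease and magnesium, because DNA can tie up a basic protein.

Next time, use EDTA-free tablets and leave EDTA out of the lysis buffer, since lysozyme plus sonication works well without it.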